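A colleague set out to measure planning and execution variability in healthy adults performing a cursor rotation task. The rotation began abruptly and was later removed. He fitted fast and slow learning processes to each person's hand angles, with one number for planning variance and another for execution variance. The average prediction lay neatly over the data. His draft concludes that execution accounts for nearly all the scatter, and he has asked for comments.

The conclusion is premature, because very different noise models yield almost identical average curves. Fast planning noise appears to increase with the fast state's magnitude. Leaving that out can understate its average variance severalfold and add roughly half to execution variance. Please refit with this structure:

```
y = cᵀx + v;  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
```

Here y is hand angle, x contains the slow and fast states, c = [1, 1]ᵀ, and u is the compensation needed. Given diagonal retentions A and error sensitivities b, use F = A − bcᵀ and g = (q−1)b. Any zero-error clamp trials take F = A, g = qb and u = 0. Estimate q, the share of execution noise the learner anticipates, within [0, 1].

Obtain individual maximum-likelihood fits from a Kalman filter. With predicted state mean m and covariance P, each observation is normal with mean cᵀm and variance S = cᵀPc + σ². The gain is K = (FPc + gσ²)/S, or zero for missing reaches. Advance m to Fm + bu + K(y − cᵀm) and P to FPFᵀ + Q + σ²ggᵀ − SKKᵀ, evaluating x_f² as m_f² + P_ff.

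Next, compare AIC with two κ = 0 versions, whose execution variances are σ² and σ² + λ²(previous error)². Support for scaling is modest and confined to healthy adults under 45° rotations, so your data must decide.

The more telling check uses each person's data minus their noise-free trajectory. Do not use innovations, since filtering strips out the serial dependence of interest. Compute variance and lag-one autocovariance over sliding windows of about 21 trials, average over participants, and overlay equally processed simulations. Either varying source increases early variance. However, planning noise carries over and raises autocovariance, whereas error-dependent execution noise lowers it through corrections and predicts a sharp washout variance peak.

Should scaling prevail, replace the single overall share with σ², s², κ, q and fast planning variance averaged over trials, acknowledging that this may include explicit re-aiming. Finally, simulate and refit the competing models to gauge precision and misspecification bias.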